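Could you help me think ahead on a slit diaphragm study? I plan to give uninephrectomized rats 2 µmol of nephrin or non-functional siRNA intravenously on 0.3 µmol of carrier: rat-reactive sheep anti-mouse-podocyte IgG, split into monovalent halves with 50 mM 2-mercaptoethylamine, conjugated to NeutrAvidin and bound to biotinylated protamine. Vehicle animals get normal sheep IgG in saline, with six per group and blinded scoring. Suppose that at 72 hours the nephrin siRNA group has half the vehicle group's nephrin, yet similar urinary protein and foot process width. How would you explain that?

The first thing I would consider is whether the carrier injures podocytes by activating complement. Your 0.3 µmol contains about 22 mg of antibody halves, enough to take seriously, and normal sheep IgG does not control for podocyte binding. Splitting should reduce cross-linking and complement activation, though it leaves Fc material. However, injury substantial enough to remove half the nephrin should also cause proteinuria and effacement, and you see neither. It is a poor explanation here, and the non-functional siRNA group tests it directly.

Next comes loading. Your 2 µmol of siRNA is roughly 27 mg, or seven duplexes per carrier. These bring about 280 negative charges, against roughly 20 to 80 positive charges from one to four protamines. Much of the RNA may therefore remain free and be cleared quickly. That could limit the depth of knockdown, but it would not invalidate a measured halving.

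Timing also matters. Messenger RNA can fall within a day, whereas protein falls only as the existing pool turns over. With a protein half-life of, say, one to three days, the slit diaphragms may have spent only a short time at half their usual supply. Assembled nephrin may also outlast the intracellular pool, so total protein could overstate the loss at the junction.

Provided the non-functional siRNA group retains normal nephrin, my explanation is that silencing worked and the remaining half is enough to maintain the barrier over this period. That fits the recessive inheritance of congenital nephrotic syndrome, in which carriers of one defective nephrin allele are generally healthy. Uninephrectomy raises the filtration load, but need not exhaust that reserve in three days. The result would show tolerance of a brief, partial loss, without implying that nephrin is dispensable. To find the threshold, extend or deepen the knockdown and follow urinary albumin relative to creatinine.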